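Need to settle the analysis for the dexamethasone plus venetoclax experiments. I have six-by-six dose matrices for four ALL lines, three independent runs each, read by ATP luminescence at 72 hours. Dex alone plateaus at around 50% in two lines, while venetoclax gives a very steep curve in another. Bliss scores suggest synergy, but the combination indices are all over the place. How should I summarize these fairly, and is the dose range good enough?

Use excess over Bliss as your main summary and drop the combination indices. Standard Chou-Talalay fitting assumes each drug can approach full effect, so a 50% plateau makes the indices unreliable, and a steep curve magnifies small dosing errors.

1. Normalize each plate to its own vehicle and cell-free wells, and fit single agents with four-parameter curves, leaving the plateau free. Report EC50 and maximum effect.
2. Calculate Bliss excess separately for each run, then show the three run means with their average and SD for each line. Wells aren't independent replicates.
3. Show viability and Bliss heatmaps together, and average over the whole matrix or a consistently defined window, rather than picking the peak.
4. Add highest single agent scores to show whether the combination beats either drug alone.

The range is adequate if each drug has a nearly inactive dose, two or three on the slope and one near the plateau. A flat dex plateau probably reflects receptor saturation, so going higher won't help. If venetoclax jumps from little effect to nearly complete killing between adjacent doses, rerun that line with 1.5- to 2-fold steps around its EC50.

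ATP also falls with arrest and reduced metabolism, so confirm a few synergistic dose pairs with annexin V and cell counts before claiming synergistic killing.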